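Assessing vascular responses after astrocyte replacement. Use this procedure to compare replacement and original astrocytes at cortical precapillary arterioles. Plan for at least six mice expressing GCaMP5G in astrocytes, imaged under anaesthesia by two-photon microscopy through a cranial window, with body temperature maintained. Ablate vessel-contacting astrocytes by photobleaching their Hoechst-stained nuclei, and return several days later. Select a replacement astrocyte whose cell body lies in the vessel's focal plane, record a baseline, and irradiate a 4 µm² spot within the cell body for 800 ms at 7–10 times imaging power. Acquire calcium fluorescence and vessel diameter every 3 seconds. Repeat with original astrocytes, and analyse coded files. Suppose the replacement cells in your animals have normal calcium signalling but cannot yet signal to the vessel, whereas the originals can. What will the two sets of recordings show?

The comparison depends on the pulse raising calcium in the selected astrocyte and affecting the vessel mainly through that cell. Both populations have working calcium machinery, so both should brighten. Frames every 3 seconds may miss the onset, but should capture calcium and diameter changes lasting many seconds.

The pulse could constrict the vessel directly through heating or photodamage. Raising power 7–10 times increases two-photon excitation roughly 50–100 times, so local injury is possible. However, that excitation is confined to the small focal spot inside the cell body. Heat spreads farther, but falls with distance and dissipates quickly after an 800 ms exposure. To erase the difference, the effect at the vessel wall would have to rival the astrocyte-driven response. That is plausible if the spot clips or nearly touches the wall, but unlikely when it is clearly separated. Sharing a focal plane does not itself expose the vessel to the focus.

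A second possibility is that calcium or released ATP recruits neighbouring original astrocytes, which then signal on the replacement cell's behalf. This would require substantial activation of endfeet at the measured segment. Some spread may occur, but it should weaken with distance, and a single brief stimulus under anaesthesia is unlikely to reproduce the full response consistently. Any such recruitment should also be visible in the GCaMP images.

The likeliest result is a clear calcium rise in both sets of recordings, followed by a diameter change, most likely constriction, after stimulation of the originals. Vessels beside replacement cells should remain near baseline, with at most small or occasional responses. The procedure should therefore reveal the coupling deficit. An identical pulse to nearby neuropil at the same distance from the wall would check for direct laser effects, and trials with a spreading calcium wave should be scored separately.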